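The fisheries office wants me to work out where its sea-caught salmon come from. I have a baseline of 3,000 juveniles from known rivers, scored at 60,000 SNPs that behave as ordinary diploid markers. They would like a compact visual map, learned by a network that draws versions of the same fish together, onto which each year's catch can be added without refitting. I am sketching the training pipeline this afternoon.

My first instinct is to make the versions by concealing markers. Yet every remaining call would be exact, perhaps letting the network identify a salmon without learning its origin. That explanation is unproven, but the cost can be roughly quadruple the error on new individuals, and stronger concealment doesn't cure it.

So I'll build around allele flips. Each version in each batch gets its own flip probability, sampled evenly over 0–0.99. A chosen heterozygote goes to either homozygote with equal odds, and a chosen homozygote goes to the heterozygote. Nothing tells the network which calls moved. No real fish mutates like that, but realism isn't required. Then I'll mask with a second, independent draw and one-hot encode the three genotypes plus missing. Other salmon serve as negatives, and the output lies on a sphere.

Neighboring rivers may differ only slightly, while support for this comes from sharply distinct populations. I'll therefore try all nine combinations of flip and mask limits of 0, 0.5 and 0.99, with several seeds, and score three-neighbor river assignment on juveniles kept out of training.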